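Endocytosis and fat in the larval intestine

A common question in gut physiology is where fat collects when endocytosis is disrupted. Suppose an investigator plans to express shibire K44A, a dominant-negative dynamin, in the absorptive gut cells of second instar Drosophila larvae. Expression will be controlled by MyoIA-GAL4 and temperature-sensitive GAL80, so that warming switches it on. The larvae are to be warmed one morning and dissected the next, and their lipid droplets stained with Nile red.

The dissection belongs on the day of warming, about 6 hours after the shift. In these larvae, droplets increase by 3 hours, occupy most of the posterior midgut by 6, and have almost vanished by 24. A next-morning sample therefore misses the accumulation. The reason for the disappearance is unknown.

Begin with a short time course. Rear larvae at 18°C, then transfer them to dyed, prewarmed food at about 29°C, treating larvae that carry only the driver identically. Stain both groups at 0, 6 and 24 hours. Look for dye in the gut, since changes in larvae that have stopped eating cannot be credited to lipid transport alone. In the main experiment, stagger the transfers so that all samples receive equal induction.

A student might ask, "Can I count on six hours working with our stocks?" Not with certainty, because your food and incubator could alter the timing. If neither group accumulates fat, examine 3 and 12 hours and verify transgene expression. If only the mutant-dynamin guts fill and then empty, adopt the 6-hour harvest.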